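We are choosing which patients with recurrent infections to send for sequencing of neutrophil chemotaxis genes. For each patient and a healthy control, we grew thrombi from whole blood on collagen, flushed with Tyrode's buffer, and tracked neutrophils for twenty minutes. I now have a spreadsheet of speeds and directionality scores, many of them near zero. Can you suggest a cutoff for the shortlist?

Please remeasure before selecting anyone. Flushing out blood slows healthy neutrophils and removes their upstream bias, so a score near zero cannot identify a defect. Guidance depends on continuing blood flow and thrombus growth, and no cutoff will recover it from these movies.

Use hirudinated blood within three hours, stained directly with 1 µM DiOC6 and 2 µg/mL Hoechst. Run it over 0.2 mg/mL fibrillar collagen at 100 s⁻¹ (flow = shear × width × height²/6) for thirty uninterrupted minutes, filming from minute ten. Update thrombus outlines over time and discard rolling cells. Score speed, upstream bias and thrombus proximity against equally many randomly positioned tracks of matched length and speed.

Confirm that controls steer, then shortlist patients who repeatedly fall outside their range. Expect an occasional healthy person to show no clear proximity. Review medication too, since aspirin or platelet integrin blockers can abolish direction while sparing speed. The evidence on washout is limited, so flush a parallel control channel to gauge its effect in your hands.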